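A measurement becomes biased when the chance of being included depends on what is being measured. In genome comparisons, demanding a reliable reading from almost every individual at each DNA position sounds prudent. But positions that differ between individuals fail that demand most often, and the population looks more uniform than it is.

In poultry microbiology, colonies picked from a plate may all belong to one Campylobacter type, although sequencing a sweep of the plate reveals others in abundance. Some types possibly form fewer discrete colonies. The mechanisms differ, but both procedures favour a subset.

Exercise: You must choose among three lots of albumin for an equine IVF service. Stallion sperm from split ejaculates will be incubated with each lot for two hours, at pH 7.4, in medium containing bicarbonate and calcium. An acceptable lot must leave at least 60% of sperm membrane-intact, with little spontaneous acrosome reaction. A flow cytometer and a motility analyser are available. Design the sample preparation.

Solution: Cytometry has its own entry requirement, which is that cells arrive one at a time. If healthy and damaged cells meet it unequally, their ratio changes. Free sperm are like the retained positions or pickable colonies, whereas motile sperm, which agglutinate in this medium, go unrepresented. A lot that leaves 75% intact could read near 50% and be rejected. We need something like the plate sweep, with one complication: separating sperm damages the membranes under test.

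Avoid live staining, which understates integrity here by about 20–30 points and overstates total acrosome reaction. Dilute to one million sperm/mL in Dulbecco's PBS, stain for 30 minutes with fixable viability dye, and fix in 2% paraformaldehyde. After washing, disaggregate for 10 minutes in 1% Triton X-100, wash, and label with FITC-PSA in Accumax. Judge each lot only once its percent intact is close to or above the total motility of a separate aliquot.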